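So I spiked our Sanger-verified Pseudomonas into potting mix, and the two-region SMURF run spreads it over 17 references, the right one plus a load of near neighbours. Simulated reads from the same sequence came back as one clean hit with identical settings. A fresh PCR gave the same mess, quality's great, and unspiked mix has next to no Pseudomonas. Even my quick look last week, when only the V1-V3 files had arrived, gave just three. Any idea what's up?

My best bet is that your strain amplifies better in one region. SMURF fits read counts assuming equal contributions across regions, so it can explain a surplus by adding neighbours predicted to amplify only there. That bias repeats in a fresh PCR but is absent from your simulation. Sequencing errors can recruit neighbours too.

I'd run each region alone with today's settings and compare ambiguity (the effective number of candidates) with the joint run. Check whether the Pseudomonas share differs between regions and whether the extras amplify only in the stronger one. Use the narrowest list provisionally, checking it against your Sanger sequence since shorter needn't mean correct, and report all three runs.

If bias doesn't explain it, denoise each region with DADA2 and align the Pseudomonas variants to your Sanger sequence and its database entry. That should separate three other possibilities:

1. The strain's 16S copies differ, and Sanger gave their consensus. You'll see a few variants at similar ratios in both PCRs, perhaps with small double peaks at those positions in your Sanger traces. Add each distinct copy to the database, ideally from a closed genome, and sum them as one strain.

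2. The real reads are processed differently from the simulated ones. Leftover primer bases, spacers or a trimming offset can spoil matching despite excellent quality. You'll see one dominant variant whose ends don't line up with the database k-mer. Retrim by primer sequence with Cutadapt, and match the orientation and length to the database.

3. The reference is faulty in the second region. A truncated entry, ambiguous bases or a sequence difference can let neighbours claim those reads. This is mainly plausible if you simulated from the database entry or your Sanger read doesn't span both regions. Add a complete, correct sequence and rebuild.

Also check whether last week's three hits were individual references or groups of indistinguishable ones. If those groups already contained all 17, the second region has simply split them, and the result hasn't really worsened.

If it's still unclear, sequence the pure isolate with both primer pairs. The same spread there justifies summing those references as your spike, which is reasonable anyway with so little background Pseudomonas.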